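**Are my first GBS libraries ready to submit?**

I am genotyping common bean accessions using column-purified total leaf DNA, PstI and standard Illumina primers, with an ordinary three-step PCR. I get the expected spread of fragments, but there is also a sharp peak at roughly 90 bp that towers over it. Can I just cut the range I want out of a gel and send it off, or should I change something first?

I would fix the prep first. People tend to call that peak primer dimer, but in bean PstI libraries it most likely depends on mitochondrial DNA. The primers seem to stick to partial matches there, and the resulting short amplicon takes over the PCR. A gel removes it only after it has cost you yield.

You can check by processing mitochondrial, chloroplast, nuclear, total and lambda DNA alongside water. Reagent artifacts should show up with lambda or water, whereas this one should need mitochondrial or total DNA.

Two changes matter most. First, mix frozen, powdered young leaf into 100 mM Tris-HCl pH 8, 50 mM NaCl, 1% beta-mercaptoethanol and 0.5% Triton X-100 to break the organelles. Pellet the nuclei (200 g, 10 minutes) and extract only the pellet.

Second, assuming your primers are long enough, anneal at 72°C. Use 95°C for 2 minutes, around 24 rounds of 95°C and 72°C at 20 seconds apiece, and 72°C for 5 minutes.

Do both, since their separate effects are unknown. Once a trace shows the peak receding and the spread surviving, cut out about 200 to 500 bp.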